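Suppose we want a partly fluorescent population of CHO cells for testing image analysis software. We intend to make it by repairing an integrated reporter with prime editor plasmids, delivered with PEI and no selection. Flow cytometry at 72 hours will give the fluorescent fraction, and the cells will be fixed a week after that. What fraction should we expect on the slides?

Let f be the edited fraction at 72 hours, and set aside any further editing. If edited cells multiply by a net factor A before fixation, and the others by B, the final fraction is

fA / [fA + (1 − f)B].

Carrying f forward therefore assumes that A equals B. Inheritance does not guarantee this. Every edited cell descends from one that took up the editor, whereas the others include cells that took up nothing. Any setback tied to uptake makes A smaller than B, even for a harmless edit.

In unselected HEK293 reporter cells, the fraction does fall considerably, especially with PEI, and delivery toxicity is the likely reason. In that line, FuGENE 6, Lipofectamine LTX and TransIT-LT1 each reduce the loss. For CHO cells, we need a direct measurement, because a single reading contains no information about A or B.

So read replicate cultures at 72 hours and again on fixation day. A decrease larger than their scatter shows that f overstates the yield. Label the slides with the fraction measured at fixation.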